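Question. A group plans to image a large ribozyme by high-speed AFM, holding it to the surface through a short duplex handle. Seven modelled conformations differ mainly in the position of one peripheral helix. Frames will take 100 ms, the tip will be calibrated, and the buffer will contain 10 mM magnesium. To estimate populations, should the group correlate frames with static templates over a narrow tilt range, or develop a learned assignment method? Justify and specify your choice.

Model answer. Different parts of each image are measured at different times, on an object free to pivot. Static templates effectively set that movement to zero. When a quantity is fixed wrongly, the free ones compensate, sometimes with a convincing fit. In electron paramagnetic resonance, for instance, borrowing a line width from a molecule without electron hopping ignores the narrowing that hopping causes, and may inflate the fitted rate.

Here the fixed pose corresponds to the borrowed width, and helix position to the rate. Motion between lines distorts the outline, which can outweigh the helix in a whole-image score and make the RNA seem too heterogeneous. Tethered proteins are misassigned this way despite known tips and restricted tilt. For this RNA it is a suspicion that needs testing.

I would choose the learned method, built on images rendered line by line. Each line gets a fresh Gaussian displacement from the initial pose, starting at standard deviations of 0.9 nm laterally, 2.5° in tilt and 5° in-plane, adjusted to cover the real raggedness. Train a classifier and denoiser on these and their clean counterparts. Then score both methods on distorted images from held-out trajectories, where matching should do worse if the suspicion holds. Merge confused states, classify the real frames, and finally fit orientation using only the assigned state.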